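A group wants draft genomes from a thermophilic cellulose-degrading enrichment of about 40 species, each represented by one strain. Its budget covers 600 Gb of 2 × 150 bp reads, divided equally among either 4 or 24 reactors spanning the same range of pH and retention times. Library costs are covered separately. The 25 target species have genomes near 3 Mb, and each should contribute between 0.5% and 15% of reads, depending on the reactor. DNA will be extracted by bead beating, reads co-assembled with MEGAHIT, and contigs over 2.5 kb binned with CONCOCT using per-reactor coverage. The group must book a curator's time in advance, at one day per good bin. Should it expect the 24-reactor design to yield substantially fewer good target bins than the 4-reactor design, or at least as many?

The worry with 24 reactors is that we spread the reads too thinly, so let's see what happens to a rare target. Bead beating may underextract a tough species, but it does so in both designs. At sequencing, each of 24 reactors gets 25 Gb, and a 3 Mb genome at 0.5% still gets about 42-fold coverage, against 250-fold with four reactors. That is ample for estimating the abundance of a 2.5 kb contig.

Next we pool the reads, and MEGAHIT sees 600 Gb either way, giving every target at least 1,000-fold coverage. At such depth, recurring sequencing errors can complicate the graph, and fragments under 2.5 kb would drop out before binning. But both designs share that risk. Could extra reactors bring in related strains that break up the assembly? In natural communities they could, but here we have one strain per species and the same range of conditions. Repeats and sequences shared between species should cause similar trouble in both.

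The surviving contigs then reach CONCOCT, where two genomes could merge or one could split. Merging is likeliest when species have similar composition and similar coverage profiles, and 24 reactors give us more chances to see them differ. Splitting could increase if the extra dimensions expose differences within a genome, such as higher coverage near the replication origin or an induced prophage. However, replication gradients are usually modest beside abundance shifts of up to thirtyfold, and losing a prophage rarely spoils a bin. Reactors at neighbouring settings may be partly redundant, but that limits the gain without erasing the signal.

So we should expect at least as many good target bins from 24 reactors, and book about 25 curator days for the targets. I am fairly confident there will be no substantial loss, though less sure of a gain, since four reactors may already resolve most of so simple a community.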